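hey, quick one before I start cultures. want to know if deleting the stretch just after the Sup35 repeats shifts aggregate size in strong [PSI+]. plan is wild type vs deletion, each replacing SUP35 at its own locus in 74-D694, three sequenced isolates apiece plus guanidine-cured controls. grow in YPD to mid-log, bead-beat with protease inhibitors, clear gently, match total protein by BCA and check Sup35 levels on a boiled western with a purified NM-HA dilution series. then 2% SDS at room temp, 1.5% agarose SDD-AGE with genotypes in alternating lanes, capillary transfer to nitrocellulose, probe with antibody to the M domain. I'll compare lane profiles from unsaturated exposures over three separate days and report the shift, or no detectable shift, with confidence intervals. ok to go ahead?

My first question is whether the antibody sees both proteins equally. The repeats end at about residue 97 and the M domain begins at about 124, so a deletion in the intervening stretch should leave the epitope intact. Even a uniform difference in signal would change lane brightness without moving the distribution. The purified NM-HA could transfer differently from full-length Sup35, but that mainly affects absolute amounts, and you only need relative levels between two nearly identical proteins.

Next I wonder whether a shorter subunit could shift the smear by itself. Removing roughly 25 of 685 residues changes the mass by about four percent, which is tiny against the breadth of an SDD-AGE smear. I would not expect it to produce a convincing shift. Expression differences could matter more, but both alleles sit at the native locus and your boiled western checks abundance.

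The deletion might also destabilize the prion or favor a different conformation during replacement. Three separate isolates should expose erratic switching, while the cured controls show what prion loss looks like and whether the mutant forms SDS-resistant material without it. A consistent change in conformation would still be a consequence of the deletion, so it would affect the explanation without invalidating the size comparison.

On handling, gentle clearing limits the loss of large material, and 2% SDS at room temperature preserves the prion polymers while stripping most associated proteins. Your readout is therefore the size of SDS-resistant polymers, which is the usual meaning of aggregate size in this assay. Alternating lanes guards against uneven running and transfer, and unsaturated exposures keep the profiles comparable. Matched mid-log cultures also limit differences due to growth phase.

I would go ahead and start the cultures as planned. I am fairly confident that the risk of a misleading shift is low, and reporting confidence intervals will show how large a change could have been missed if the profiles overlap.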